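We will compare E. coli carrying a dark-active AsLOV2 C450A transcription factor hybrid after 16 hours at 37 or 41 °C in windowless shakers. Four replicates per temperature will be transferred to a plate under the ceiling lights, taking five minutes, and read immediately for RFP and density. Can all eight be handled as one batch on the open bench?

This schedule exposes an "insensitive" variant to its stimulus, so I considered whether leftover responsiveness could matter. An inducible hormone gene in plant cells, after all, can leak enough without inducer to promote growth. But a remainder needs an opportunity to build into an effect. For C450A, hours of blue light provide it: about 6 W/m² for 16 hours switches hybrids off, which would hide their thermal response.

These cultures grow in darkness and meet room light only in the last minutes, when their RFP has already accumulated. That is the exposure for which the mutation is adequate. Handle all eight together under normal lighting, and compare fluorescence per unit density.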